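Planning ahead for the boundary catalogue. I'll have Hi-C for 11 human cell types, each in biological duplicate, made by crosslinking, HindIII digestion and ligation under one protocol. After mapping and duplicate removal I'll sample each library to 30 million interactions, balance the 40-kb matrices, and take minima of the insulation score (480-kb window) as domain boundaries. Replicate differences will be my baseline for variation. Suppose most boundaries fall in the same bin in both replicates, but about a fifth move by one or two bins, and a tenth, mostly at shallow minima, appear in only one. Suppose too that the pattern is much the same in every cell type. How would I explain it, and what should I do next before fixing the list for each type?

The insulation score sums contacts crossing each position. With 30 million interactions and 40-kb bins, each window holds very roughly a few hundred contacts, giving counting noise of around 5–10%. That barely affects a deep, sharp minimum, but it can move the lowest point of a broad one by a bin or two, or push a shallow one across the calling threshold. Boundaries lying near a bin edge will also flip between neighbours.

Could background contacts be hiding or displacing the minima? Random ligations are spread over the whole genome, so very few land in a window this close to the diagonal. Proximity contacts are plentiful, but they fall off smoothly with distance, and the window samples the same distances at every position. Both can soften a dip slightly, but neither has the local structure needed to relocate it, and the shared protocol and depth keep their effects similar across libraries.

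The pattern is therefore ordinary sampling and binning variation, as its consistency across cell types also suggests. About 90% of boundaries agree within 80 kb, which is good reproducibility.

Next, match replicate calls with a tolerance of two bins, pool each pair, and call final positions and strengths from the pooled matrix. Fix each list using boundaries supported by both replicates, marking single-replicate calls as low confidence. Apply the same tolerance between cell types, and accept differences only where they exceed the replicate baseline.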